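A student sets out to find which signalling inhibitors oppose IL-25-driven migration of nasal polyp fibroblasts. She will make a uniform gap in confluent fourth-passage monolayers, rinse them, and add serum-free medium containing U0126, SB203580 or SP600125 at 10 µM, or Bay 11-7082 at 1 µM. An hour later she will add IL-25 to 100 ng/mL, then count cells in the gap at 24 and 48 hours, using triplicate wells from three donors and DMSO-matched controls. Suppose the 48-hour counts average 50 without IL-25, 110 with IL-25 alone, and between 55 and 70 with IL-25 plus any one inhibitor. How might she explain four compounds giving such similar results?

Your student's count reflects cells that move into the gap, divide there and stay attached, so anything reducing movement, division or survival can lower it. IL-25 adds 60 cells, and each inhibitor removes 40 to 55, or about 67 to 92% of that increase.

Could all four simply be killing cells? They would need to remove roughly 35 to 50% of them, which should show as rounding, detachment and thinning behind the wound edge. Serum withdrawal adds stress, but these are ordinary working concentrations for the three kinase inhibitors, and 1 µM is low for Bay 11-7082, the likeliest to be toxic. Four different compounds killing just enough cells to land slightly above baseline is unlikely. Reduced division is also unlikely to explain most of the effect, since confluent fibroblasts divide slowly without serum, and her 24-hour counts will be less affected by it.

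The more plausible complication is that these pathways also support ordinary motility. If a compound slowed all movement by 40% without touching IL-25 signalling, 110 would become 66. Inhibitor-only wells would distinguish this, giving about 30 cells with general slowing and close to 50 with selective blockade. Some basal slowing is plausible, although all four results stopping just above 50 fits loss of the stimulated component more simply.

The likeliest explanation is that MEK/ERK, p38, JNK and NF-κB each contribute to one interconnected response. IL-25 receptor signalling can engage all of them through Act1 and associated adaptors, and they converge on transcription, adhesion and cytoskeletal remodelling. Blocking any one can therefore remove most of the extra migration, and their effects need not add up to 100%. The shared floor near 50 further compresses the differences, so she should not rank the compounds. She can report that all four oppose IL-25-driven gap filling, with inhibitor-only wells and a viability stain supporting any stronger claim of IL-25 specificity.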